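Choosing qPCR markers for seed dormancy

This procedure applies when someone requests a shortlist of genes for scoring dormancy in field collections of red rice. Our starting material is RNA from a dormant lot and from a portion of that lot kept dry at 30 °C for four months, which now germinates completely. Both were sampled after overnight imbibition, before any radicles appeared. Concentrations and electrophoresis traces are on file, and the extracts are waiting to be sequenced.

1. Expect the stored portion's RNA Integrity Number (RIN) to be about two units lower. Warm storage can lower it despite full germination, and early imbibition does not restore it.
2. Arrange acceptance of values near 6, with one tolerant library method throughout, because a cutoff of 7 could eliminate that group.
3. Do not simply regress out RIN. It tracks dormancy, so real markers could disappear.
4. Check candidates in stored seeds imbibed too cold to germinate. Differences shared by both low-RIN groups might reflect storage damage and need further validation.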